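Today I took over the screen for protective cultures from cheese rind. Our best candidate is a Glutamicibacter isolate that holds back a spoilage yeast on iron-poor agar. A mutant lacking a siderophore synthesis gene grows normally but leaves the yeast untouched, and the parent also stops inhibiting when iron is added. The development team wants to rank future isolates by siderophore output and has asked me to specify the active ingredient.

Ranking by siderophore makes sense if that molecule stops the yeast, and I don't know that yet. The mutation and the iron both silence the same pathway. An antifungal that relies on its enzymes or signalling would disappear in both cases. How often that happens is unclear, so I must check this isolate.

The deciding job is to purify the siderophore, confirm purity by HPLC, and test it against our yeast on the original agar. My doses must bracket what the isolate produces, with solvent and iron-saturated controls alongside. Inhibition only at a huge excess would not explain our plates.

Next I'll measure siderophore and activity in several iron-poor media and in any other inactive mutants. All extracts go on one assay agar, since medium could change the yeast's sensitivity. Plenty of siderophore with no inhibition would undermine the proposed ranking.

I'll also fractionate parent and mutant cultures and assay everything, including the most hydrophobic material. I will name the siderophore only if activity purifies with it and realistic doses reproduce the zone. Meanwhile, the ingredient stays listed as unidentified.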